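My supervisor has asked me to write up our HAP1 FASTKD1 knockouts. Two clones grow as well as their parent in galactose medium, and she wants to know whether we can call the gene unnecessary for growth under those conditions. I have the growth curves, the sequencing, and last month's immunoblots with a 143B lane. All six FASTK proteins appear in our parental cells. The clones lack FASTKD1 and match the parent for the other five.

Normal growth after a knockout can arise because the protein is unnecessary, because a relative increases, or because the gene was never expressed. Some labs' HAP1 cells lack FASTKD2 while others apparently have it, so deleting it may remove nothing, and deleting a relative may leave two missing. One has to look at one's own stock against a positive control, then at the clones.

Our blots cover both: everything was present, and nothing else rose or fell. I will report FASTKD1 as unnecessary for growth in these cells under these conditions.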